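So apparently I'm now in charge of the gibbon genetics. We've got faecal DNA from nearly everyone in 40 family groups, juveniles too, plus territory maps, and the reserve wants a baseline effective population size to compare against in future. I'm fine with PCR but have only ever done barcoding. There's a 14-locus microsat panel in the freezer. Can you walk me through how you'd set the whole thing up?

I'd estimate Ne by sibship in COLONY, with linkage disequilibrium in NeEstimator as a cross-check.

First, pilot the panel on about 20 extracts, using fluorescent primers in three or four multiplexes with BSA, and send the products for fragment analysis. Favour variable loci under 250 bp. Faecal DNA often drops alleles, so run everything in triplicate with blanks, accepting heterozygotes seen twice and homozygotes three times. Weak extracts may need seven replicates.

Merge repeat samples of the same animal, check for null alleles, and estimate error rates from your replicates. Start with relatives in, because sibling frequency is the signal. If you later thin undispersed young for an all-ages estimate, remove close kin only within about one territory, since wider thinning may lower sibship Ne by discarding neighbouring breeders. This is untested in gibbons, so compare a few distances, ideally against Ne calculated from lifetime breeding records. If fewer than about ten loci work well, add more.

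In COLONY, enter immatures as offspring and adults as candidate parents. Use full likelihood, your error rates and three medium runs with different seeds, allowing polygamy to cover partner changes. Check the families against your maps. Since the offspring span only part of a generation, report this as an effective number of breeders, with its confidence interval. Run NeEstimator on the adults with the monogamy model, excluding alleles below 0.02.

For future comparisons, archive the sampling rules, settings and raw traces, and freeze reference extracts, since allele sizes shift between instruments. Keep any kin filter the same, as changing it could mimic a population trend.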